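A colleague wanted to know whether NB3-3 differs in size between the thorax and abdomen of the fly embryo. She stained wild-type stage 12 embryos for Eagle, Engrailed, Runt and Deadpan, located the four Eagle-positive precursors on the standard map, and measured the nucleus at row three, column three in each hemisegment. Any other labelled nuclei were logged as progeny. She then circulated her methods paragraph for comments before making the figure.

The thoracic measurements probably come from the wrong cell. At this stage the thorax carries five Eagle-positive neuroblasts per hemisegment, one more than the abdomen. The additional one, for which the name NB3-4 has been proposed, sits exactly where she measured, and NB3-3 is its lateral neighbour. Eagle, Engrailed and Runt do not distinguish them, and Deadpan labels both, so her panel could not settle their identities.

She should repeat the stain with Msh in place of Runt. Leaving aside Engrailed-positive NB6-4 and NB7-3 should give three candidates in the thorax and two in the abdomen. The one to measure is the one without Msh. Of the others, NB2-4 lies anterolateral to it and NB3-4 immediately medial. Abdominal segments in the same embryo should lack that medial cell.

She should also reopen the nuclei logged as progeny, since a large Deadpan-positive one may be the real NB3-3. The revised map has little independent confirmation, so she should record how often she resolves all five and list the markers behind each name.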